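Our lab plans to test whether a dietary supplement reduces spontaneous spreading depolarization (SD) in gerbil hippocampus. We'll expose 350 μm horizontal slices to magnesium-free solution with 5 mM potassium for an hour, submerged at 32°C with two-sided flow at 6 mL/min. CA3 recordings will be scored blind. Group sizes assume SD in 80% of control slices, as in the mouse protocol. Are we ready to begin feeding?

The control rate in your calculation has been carried from one species to another. Even close relatives can answer the same provocation in different ways, and a test of prevention is uninformative if the untreated group rarely has the event.

Rats show how large the gap can be. Under your conditions they give seizure-like events in about three quarters of slices and little or no SD, even when young. Mice may differ because a slice of fixed thickness holds more of their circuitry, but that is too uncertain to predict gerbils from. I can only suspect that 80% is optimistic. If it is, you could complete the feeding with nothing for the supplement to reduce.

Since species and chamber largely set SD incidence in this solution, run a pilot first. Record about twenty slices from several untreated gerbils for the whole hour, scoring SD and seizure-like events separately. Interleave mouse slices as a positive control, keeping two-sided flow, without which even they fall to about 20%. If the mice give SD and the gerbils don't, the rig is unlikely to be at fault. Zero in twenty would put the 95% upper bound near 15%, or higher if slices cluster by animal. In that case, move to mice or pilot focally triggered SD. Otherwise, size the groups from your gerbil rate.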